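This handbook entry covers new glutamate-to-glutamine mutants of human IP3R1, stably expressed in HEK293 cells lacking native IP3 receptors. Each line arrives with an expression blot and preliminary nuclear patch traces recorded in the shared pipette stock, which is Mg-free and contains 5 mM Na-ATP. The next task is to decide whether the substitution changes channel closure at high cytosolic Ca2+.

The shared stock saturates the receptor with free ATP, which can completely hide weakened inhibition.

1. Compare genotypes in Mg-free 100 µM Na-ATP with 1 µM IP3. This approaches the ATP EC50, whereas adjusting IP3 leaves the masking intact.
2. Include 10, 30, 100 and 300 µM buffered, measured free Ca2+, because lowering ATP moves the curve rightward.
3. Retain 5 mM ATP as a second condition. Masking is known for only one site, and a difference confined to low ATP would demonstrate it for yours.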